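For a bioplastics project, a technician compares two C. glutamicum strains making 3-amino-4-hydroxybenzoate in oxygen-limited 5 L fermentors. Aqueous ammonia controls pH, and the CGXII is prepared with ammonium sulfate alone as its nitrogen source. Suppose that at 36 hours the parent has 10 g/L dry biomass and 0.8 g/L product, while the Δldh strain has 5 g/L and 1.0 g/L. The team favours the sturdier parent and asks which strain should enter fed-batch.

Keep the Δldh strain, and test whether urea restores its growth before choosing between the two.

**1. Why does the weaker grower belong on the shortlist?**

Product per biomass is titre divided by dry biomass at the same time point. The parent gives 0.8/10 = 0.08 g/g, and the mutant gives 1.0/5 = 0.20 g/g. A small denominator can mislead, but the mutant also leads in absolute titre. If the medium can restore its growth, it may win in fed-batch. A strain making almost no product would not justify that effort.

**2. Why is lost NAD+ regeneration a premature diagnosis, and how should it be checked?**

Halved growth in urea-free CGXII can return to about the parental level with urea. The mutant makes less acid and so draws less ammonia. Urea provides nitrogen regardless of acid output, along with CO2 that could favour succinate formation and NAD+ recycling. Because the mechanism is unknown, showing that ammonium is sufficient cannot replace the test.

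Set up replicated cultures of each strain with and without 5 g/L filter-sterilised urea, alongside the usual ammonium sulfate. Keep acid available for an initial pH rise. Use one agitation rate, aeration rate and volume throughout, as 0 ppm does not establish equal oxygen transfer. Track delivered ammonia, remaining ammonium, amino acids and organic acids. Approximate the nitrogen dosed, in g/L, as 14 × (lactate + acetate + 2 × succinate), entering acids in mol/L. Equivalent ammonium and bicarbonate, tested separately, can help distinguish the explanations.

**3. What would justify finally choosing the mutant?**

Its growth and glucose consumption should come close to the parent's without erasing its product advantage. Remeasure by-products, since succinate could be around double the parent's and acetate may also be higher. Then run both strains in fed-batch in the same supplemented medium, and judge titre, yield and volumetric productivity. Expect much less than the 2.5-fold lead calculated above. The rescue has little evidence behind it and no optimised dose, so the team's own comparison must decide.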